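Dear student,

Seeing a leaf die, you might hastily decide that the bacterial defence enzyme ThsA expressed there had received its signal. Yet mutants designed to ignore that signal can kill tissue unprompted, possibly because the damaged sensor also kept the enzyme switched off. What we design a mutation to do sets no limit on what it does. With that in mind, I turn to your plan.

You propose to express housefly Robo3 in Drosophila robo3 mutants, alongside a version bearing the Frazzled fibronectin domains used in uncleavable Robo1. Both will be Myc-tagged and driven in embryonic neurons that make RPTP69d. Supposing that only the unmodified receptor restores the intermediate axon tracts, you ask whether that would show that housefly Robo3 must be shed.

You too would be trusting a construct's intended purpose, when the piece removed may have other duties. Your fibronectin region is the counterpart of that sensor, and its other duty may be to engage a partner. The direction differs, since ThsA gains activity and your receptor would more likely lose it, giving just the failure you would attribute to blocked shedding.

You could conclude only that the swap impairs rescue. Drosophila Robo3 altered this way is still cut normally in cultured cells, and it loses detectable contact with RPTP69d, which otherwise raises its surface level. I suspect the housefly protein will behave similarly, though only a cleavage blot and a pull-down will tell us. Please identify its cut site first, and design a few small substitutions there. Take into embryos only those that resist cleavage while preserving Slit binding, RPTP69d binding and the wild-type surface response to RPTP69d.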